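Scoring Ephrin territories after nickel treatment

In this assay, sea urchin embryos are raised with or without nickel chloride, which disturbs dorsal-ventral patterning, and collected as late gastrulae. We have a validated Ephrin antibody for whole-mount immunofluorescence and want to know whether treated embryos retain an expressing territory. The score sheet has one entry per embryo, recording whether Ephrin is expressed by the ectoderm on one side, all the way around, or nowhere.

Use routine formaldehyde in seawater for this assay.

Fixative choice becomes critical when the question is how far Ephrin extends from the cells that make it. Most of its signal lies on cytonemes, thin basal projections that reach up to 15 µm into the blastocoel. Routine formaldehyde and methanol lose them, so such work calls for 20 minutes in formaldehyde made up in PEM (PIPES, EGTA and magnesium). Our score sheet records only which tissue expresses the ligand, and the correct tissue still stains after routine fixation.

1. Collect treated embryos and untreated siblings together, and check their stage. A developmental delay could otherwise be mistaken for a change in expression.
2. Fix both groups in one fresh batch of 4% formaldehyde in filtered seawater, for the time already validated for the antibody. Identical handling keeps fixation from creating differences in brightness.
3. Wash three times in PBS with 0.1% Triton X-100, letting the embryos settle each time. This removes fixative and permeabilizes the cells without crushing the embryos.
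4. Block for an hour in 5% normal serum to reduce background, which could be misread as expression all the way around.
5. Incubate in primary antibody overnight at 4 °C, wash, apply fluorescent secondary antibody and wash again. Omit the primary from one tube to reveal nonspecific secondary binding.
6. Examine untreated embryos first. Their dorsal ectoderm should stain and their ventral ectoderm should not, which confirms that the preparation distinguishes the territories.
7. Image both groups with the same settings, focusing through each embryo, because a single plane can miss a territory.
8. Score the images under coded names so that expectations do not influence borderline calls. Report the proportion in each category, and keep the conclusions to which tissue expresses Ephrin.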